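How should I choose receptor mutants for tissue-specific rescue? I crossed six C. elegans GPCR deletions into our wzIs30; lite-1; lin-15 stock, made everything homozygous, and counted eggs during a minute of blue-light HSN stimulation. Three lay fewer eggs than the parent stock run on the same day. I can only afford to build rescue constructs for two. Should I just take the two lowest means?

Repeat the counts with one copy of wzIs30 before ranking anything. Two copies disrupt HSN development in some worms, which should reduce laying even with normal signaling. Your parent stock corrects for this only if every deletion is equally susceptible, so your lowest scorers could simply have the most fragile neurons. How much this shifts counts is unmeasured.

For each deletion, mate mutant males homozygous for wzIs30 to mutant hermaphrodites lacking it. Make controls by the equivalent wild-type cross, keeping lite-1 and lin-15 homozygous throughout. Pick YFP-positive late L4 hermaphrodites, which must be heterozygous cross progeny. After 24 hours on all-trans retinal, count eggs during 60 seconds of light in about 20 per group, alongside no-retinal controls. Cross afresh each time, since selfing brings homozygotes back.

Use the YFP to examine HSN cell bodies, processes and vulval synapses in every genotype, including your eventual rescue lines. Spend your constructs on deletions that still lay poorly with normal-looking HSNs. Where the neurons remain abnormal, you cannot blame signaling alone.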